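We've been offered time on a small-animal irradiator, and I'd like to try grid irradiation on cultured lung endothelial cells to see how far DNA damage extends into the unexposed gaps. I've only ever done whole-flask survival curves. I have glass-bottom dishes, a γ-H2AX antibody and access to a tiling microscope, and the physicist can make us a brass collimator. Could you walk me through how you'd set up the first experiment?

I'd start with one simple slit pattern, one dose and two fixation times. The main job is to measure the dose in the gaps, because scatter and transmission mean they won't be truly unexposed.

- Ask for three 1 mm slits separated by 5 mm gaps, mounted close to the cells. Around 10 mm of brass is a reasonable start at 220 kVp, with the physicist confirming transmission.
- Expose radiochromic film at the cell plane in a spare dish, with a second, much longer exposure to measure the valleys. Ask about the glass, which raises the dose to attached cells at these energies more than film will show.
- Coat dishes with fibronectin or gelatin, using 20 mm glass windows if possible. Irradiate a day or two after confluence, since replicating cells have high γ-H2AX background.
- Give 2 Gy to the peaks and fix at 30 minutes and 4 hours, with three dishes and matched shams for each. Add uniform exposures at 0.1, 0.5 and 2 Gy, plus the measured valley dose.
- Mark the slit orientation on each dish and keep medium depth constant. Where you can, buffer with HEPES beforehand and leave dishes motionless on a 37 °C plate from exposure to fixation. Movement can reduce damage even millimetres away, probably by diluting messengers that the cells relay. This is uncertain for lung endothelium and later times, so if dishes must travel, compare moved and still ones at the same fixation time, each with shams, or report the spread as a probable underestimate.
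- Fix in 4% formaldehyde for 15 minutes, permeabilise with 0.2% Triton X-100 and stain everything together for γ-H2AX and DAPI.
- Tile a strip across the stripes at 40×, using a focus map, short z-stacks and fixed exposure.

Plot foci per nucleus against distance from the stripe edge in 100 µm bins, treating dishes as replicates. Record total nuclear intensity too, as foci merge in the peaks. Then use the uniform exposures to convert the film profile into predicted damage. Anything above that prediction is your candidate bystander effect.

If the gaps match the prediction even in undisturbed dishes, try 8 to 10 Gy peaks and a 24 hour point next. If excess damage fills them, switch to a single slit to find its full reach.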